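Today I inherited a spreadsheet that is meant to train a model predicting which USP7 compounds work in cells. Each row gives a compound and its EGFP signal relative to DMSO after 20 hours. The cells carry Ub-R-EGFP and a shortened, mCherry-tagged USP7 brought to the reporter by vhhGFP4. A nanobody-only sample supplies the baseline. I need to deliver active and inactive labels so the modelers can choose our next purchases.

A reporter bound tightly by a nanobody-USP7 fusion can stay almost fully stabilized when the enzyme does no catalysis at all. My inactive class could therefore contain excellent inhibitors, and the model would learn to avoid them. The baseline gives no warning, because nanobody alone protects less than a dead fusion does. Nor can I renormalize my way out, since the correct baseline would leave hardly any range.

I need new measurements with a weaker tether. I will request R35Q in vhhGFP4, checking that the altered arginine immediately precedes the conserved framework 2 tryptophan. I expect to sacrifice about half the active rescue while removing most of the background.

We should compare active, dead and enzyme-free versions across matched mCherry levels, then confirm that FT671 reduces the green signal. If the dead version remains bright, I will try E103Q instead. Using both mutations would forfeit recruitment.

Support for this comes from truncated enzymes in 293T cells, so our own construct must pass those checks. Only the repeated compound measurements will become labels.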